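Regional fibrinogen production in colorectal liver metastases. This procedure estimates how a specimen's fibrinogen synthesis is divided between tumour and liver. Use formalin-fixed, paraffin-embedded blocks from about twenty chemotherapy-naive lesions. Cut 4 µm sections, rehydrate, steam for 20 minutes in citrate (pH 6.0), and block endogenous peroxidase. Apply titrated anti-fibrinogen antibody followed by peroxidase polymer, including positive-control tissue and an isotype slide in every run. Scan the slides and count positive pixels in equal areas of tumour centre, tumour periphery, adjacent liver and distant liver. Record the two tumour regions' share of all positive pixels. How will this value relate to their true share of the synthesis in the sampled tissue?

The value will overestimate the tumour's share of synthesis, probably by a wide margin. The true share is likely to be close to zero, even where the tumour regions supply many of the positive pixels.

Fibrinogen is secreted, so its location need not reveal its source. Hepatocytes make nearly all of it and export it promptly, retaining little relative to their output. It then circulates at roughly 2–4 g/l, escapes through leaky tumour vessels, and accumulates as fibrinogen and fibrin in stroma and necrotic areas. Most anti-fibrinogen antibodies recognise both forms. Colorectal carcinoma cells make little or none, so tumour staining mainly represents liver-made protein that the count credits to the tumour. The isotype slide and positive control cannot reveal this error, because the antibody is binding its correct target.

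Report the value only as the distribution of fibrinogen and fibrin. To locate production, perform in situ hybridisation for FGA, FGB or FGG mRNA on adjacent sections, scoring any entrapped hepatocytes separately from carcinoma cells.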